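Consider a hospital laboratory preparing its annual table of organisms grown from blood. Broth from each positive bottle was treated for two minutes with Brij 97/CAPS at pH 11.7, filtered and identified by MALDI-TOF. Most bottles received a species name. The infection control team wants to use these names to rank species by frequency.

Build the ranking from subculture identifications. This preparation can miss *Cutibacterium acnes* entirely, despite its thick wall, and often misses *Neisseria meningitidis*, so both risk being undercounted. Reportedly, the buffer lyses them and they are lost during filtration. Because wall type does not reliably predict tolerance, test every target species before counting direct results. Seed bottles containing blood, include an *Escherichia coli* control, and compare direct with colony identifications for each species. Evidence is limited and varies between laboratories, so make this check with your own reagents.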